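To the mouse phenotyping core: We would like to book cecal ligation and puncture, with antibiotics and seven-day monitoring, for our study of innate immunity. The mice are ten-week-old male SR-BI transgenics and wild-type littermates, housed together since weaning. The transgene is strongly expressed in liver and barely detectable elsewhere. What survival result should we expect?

Differences in gut flora often trouble this model, but co-housed littermates largely answer that concern. We would pay more attention to the extra uptake capacity in one large organ. Tissues share what the blood delivers, so a gain for one can mean scarcity for another, often unnoticed until demand surges.

Your animals' livers take up HDL cholesterol, their adrenals need it, and sepsis supplies the surge. Expect the transgenics to die more often, though we can't promise by how much. That would look like an immune phenotype even if their immune cells were sound.

With hepatic SR-BI overexpression, adrenal lipid can be nearly gone before any insult, probably through diversion, and septic corticosterone can run roughly two-fifths below normal. Low adrenal expression of the transgene is no protection. Please send about five mice per group for Oil Red O staining at baseline and 24 hours, and eight per genotype for septic corticosterone.

We also advise booking steroid and vehicle arms for both genotypes. We would inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate under the skin as surgery ends, then half doses daily for four days. Our report would compare steroid with vehicle within each genotype, as a narrower gap might only mean that treatment harmed your controls.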